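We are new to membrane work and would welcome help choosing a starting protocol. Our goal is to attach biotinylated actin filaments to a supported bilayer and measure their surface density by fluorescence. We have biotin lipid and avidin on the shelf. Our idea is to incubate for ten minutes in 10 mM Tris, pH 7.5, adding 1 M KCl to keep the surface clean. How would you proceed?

Drop the KCl to 50 mM. On avidin-coated bilayers at your pH, that gives a dense layer of biotinylated actin in minutes, while 1 M gives next to nothing. Choose salt by linker: avidin takes 50 mM, native streptavidin takes 1 M, and neutravidin takes either.

Avidin's cutoff between those values isn't pinned down, so test any other buffer against 50 mM, each with a control blocked with free biotin after coating. Accept only good coverage with a bare control, and recount whenever you change salt. Make your first chamber at 50 mM.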